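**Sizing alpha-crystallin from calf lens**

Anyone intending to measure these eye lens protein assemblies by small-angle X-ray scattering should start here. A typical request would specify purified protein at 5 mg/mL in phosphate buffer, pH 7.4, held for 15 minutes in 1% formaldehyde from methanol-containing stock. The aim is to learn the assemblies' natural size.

Scattering sums over all particles, favoring large ones. Within ten minutes, 1% formaldehyde aggregates purified ovotransferrin and bovine albumin; if crystallin follows suit, which needs checking, its size will read high.

1. Compare untreated, fixed and matched methanol-only samples at 10 and 15 minutes, because increased low-angle scattering reveals aggregation.
2. If methanol changes the curve, repeat with methanol-free stock to remove its contribution.
3. If only fixation does, try fresh 1 mM bis(sulfosuccinimidyl)suberate (BS³) for 30 minutes, since it preserves those proteins' shapes. Recheck scattering, and confirm linkage by denaturing gel.
4. If nothing changes, keep the requested fixation.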